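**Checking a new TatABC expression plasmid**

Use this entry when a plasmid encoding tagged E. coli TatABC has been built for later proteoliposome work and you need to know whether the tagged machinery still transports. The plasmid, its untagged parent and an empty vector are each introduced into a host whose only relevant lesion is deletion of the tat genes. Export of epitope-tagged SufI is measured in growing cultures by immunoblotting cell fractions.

1. Use the standard export assay without supplements. Added MPIase, a glycolipid needed for Tat transport, becomes necessary when the machinery is solubilized and rebuilt into liposomes. This check takes place in living cells that make their own under normal cdsA control.
2. Grow and induce all three cultures identically, and harvest equal cell masses, so that their signals can be compared.
3. Save a whole-cell sample from each, because poor substrate expression can resemble poor export.
4. Release the periplasm by gentle osmotic shock and pellet the cells. Rough handling spills cytoplasm and imitates export.
5. Blot equivalent amounts of each fraction for SufI, a periplasmic marker and a cytoplasmic marker. The markers reveal incomplete release and lysis, respectively.
6. Divide periplasmic SufI by total SufI, correcting for loading. The parent plasmid defines normal export, and the empty vector defines background.
7. If the tagged construct exports poorly, check its Tat protein levels and consider moving the tag. No membrane was rebuilt, so the construct is the right place to look.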